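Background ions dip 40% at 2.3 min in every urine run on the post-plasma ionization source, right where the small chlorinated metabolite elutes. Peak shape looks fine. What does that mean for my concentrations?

Your concentrations for that metabolite may be too low if you calibrate in solvent. The dip suggests that something in urine is depleting the reagent ions as it elutes, and a broad suppression zone can shrink a peak without distorting it. Don't simply correct by 40%, because the analyte and background ions needn't fall in proportion, and the loss will vary between urines. If you spray a chloride-selective metal such as lead, the chlorine signal can fall much less than the reagent ions, probably because the ions formed from phosphate still react with HCl. With barium, a substantial loss is more likely. Either way, measure it by spiking.

There are three causes worth considering, likeliest first:

- Poorly retained salts such as phosphate and sulfate form acids after the plasma that compete for reagent ions. Better retention or desalting by solid-phase extraction fixes this.
- Urea and creatinine, or sodium and potassium, can alter the plasma products and ion chemistry. Dilution and the same cleanup should help.
- The injection solvent may disturb the plasma. If a solvent blank gives the same dip, match your diluent to the starting mobile phase and inject less.

The quickest check is to inject that blank, then run one urine as usual and diluted fivefold, each with and without a spike that roughly doubles the peak. If spike recovery is about 85 to 115% and the dilution-corrected results agree, your numbers for that urine are sound. Low recovery that improves on dilution confirms suppression. Repeat with your most concentrated urines before trusting the batch.

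Inject sodium chloride as well. Urine contains around 100 mmol/L chloride, so if you are detecting chlorine, even its tail could inflate your peak, and spiking won't reveal that.

For the lasting fix, move the metabolite clear of the dip. Start at 0 to 2% organic on an aqueous-compatible C18 column, add 0.1% formic acid if the metabolite is acidic, and divert the salt front to waste. If it won't move, use standard addition for each sample. An internal standard eluting elsewhere won't correct this loss.

Treat existing results as provisional, and keep recording the background trace to flag affected runs.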